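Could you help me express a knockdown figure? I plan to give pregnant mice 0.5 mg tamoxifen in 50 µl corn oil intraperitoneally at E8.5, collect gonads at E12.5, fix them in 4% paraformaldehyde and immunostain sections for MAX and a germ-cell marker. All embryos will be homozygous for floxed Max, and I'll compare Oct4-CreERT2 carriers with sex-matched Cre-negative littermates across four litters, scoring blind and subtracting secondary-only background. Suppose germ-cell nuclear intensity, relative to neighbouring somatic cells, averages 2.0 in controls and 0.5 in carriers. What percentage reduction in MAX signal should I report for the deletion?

The arithmetic is 1 − 0.5/2.0 = 0.75, and its meaning depends on what else separates carriers from controls. Tamoxifen is one candidate, since it acts on oestrogen receptors and could conceivably shift MAX levels in developing gonads. However, Cre-negative littermates share the same mother, injection and timing, so any such shift is present in both groups. A proportional effect cancels in the ratio. To distort the comparison, tamoxifen would have to affect MAX substantially differently in carriers by some route other than deletion, and nothing here suggests that.

The somatic reference cancels only if it is the same in both genotypes. Recombination in gonadal somatic precursors would lower the carriers' denominator and understate the loss. By the time an E8.5 injection takes effect, though, Oct4 activity is becoming largely confined to germ cells, so little somatic deletion is expected. Even a 10% fall in somatic signal would only move the true reduction to 77.5%.

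Secondary-only subtraction also leaves behind any nonspecific binding of the primary antibody, and this additive signal does not cancel. If it contributed an illustrative 0.2 units to both germ-cell values, the specific loss would be about 83%. That matters for a claim about absolute protein remaining, but it does not alter the measured reduction in signal. The residual 0.5 could equally include cells that escaped recombination, which would appear as a bright subpopulation in the per-cell values.

The figure to report is a 75% reduction in mean germ-cell nuclear MAX immunofluorescence, normalised to neighbouring somatic cells, at E12.5 relative to tamoxifen-exposed, sex-matched Cre-negative littermates. It describes average signal and should not be presented as the percentage of cells deleted.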